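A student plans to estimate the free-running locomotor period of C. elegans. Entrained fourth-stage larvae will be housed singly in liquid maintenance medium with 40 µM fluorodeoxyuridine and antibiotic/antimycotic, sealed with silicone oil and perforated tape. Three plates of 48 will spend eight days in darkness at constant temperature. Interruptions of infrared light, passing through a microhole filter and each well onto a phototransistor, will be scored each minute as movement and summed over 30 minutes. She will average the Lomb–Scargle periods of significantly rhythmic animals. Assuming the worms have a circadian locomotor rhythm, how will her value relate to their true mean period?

Eight days provide 384 bins and about eight cycles. A circadian periodogram peak will be roughly three hours wide, but its centre can be located more finely. If forty worms qualify, with a two-hour spread, the mean has a standard error of roughly 0.3 hours.

Spurious detector counts could dilute the rhythm, but random noise spreads across frequencies and mainly reduces the number of significant animals. Shifting the period would require a near-daily artefact comparable to the behavioural signal, which is unlikely in darkness at constant temperature. Likewise, the ceiling of thirty active minutes per bin could flatten peaks without changing their spacing.

Activity may also decline with age, although one worm without progeny is unlikely to exhaust its medium. A steady fall equal to half the mean activity contributes an amplitude of only about 2% near 24 hours, against roughly 16% at the length of the record. It could therefore win an unrestricted period search, but would barely move a clear circadian peak.

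Her value should be close to the true mean, probably within an hour, with no substantial bias in either direction, given routine detrending and a search over a broad circadian range. Strictly, it describes the detectably rhythmic worms, so she should report their proportion.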